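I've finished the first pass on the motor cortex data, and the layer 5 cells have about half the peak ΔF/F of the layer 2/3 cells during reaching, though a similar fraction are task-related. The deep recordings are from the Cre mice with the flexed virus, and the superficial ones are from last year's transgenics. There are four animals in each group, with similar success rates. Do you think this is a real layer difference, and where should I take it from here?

I wouldn't call it a layer difference yet, because layer is completely confounded with how the indicator was delivered. My best bet is expression: viral and transgenic GCaMP differ in concentration, and often in variant, which can easily change peak ΔF/F twofold. Depth comes next, since out-of-focus fluorescence inflates the baseline. Real differences in firing or calcium handling are possible, but more animals in these groups won't isolate them.

Start by checking the variants and reprocessing both datasets with identical neuropil subtraction and baseline definitions. Then plot amplitude against baseline brightness, days since injection and depth within each group. Smaller, slower transients in bright cells with filled nuclei suggest overexpression, while a steady decline with depth suggests background contamination.

The cleanest next experiment is to image both layers in the same animals, using one non-Cre-dependent virus, three to five weeks after injection. Keep the labelling sparse and include some superficial fields at matched signal-to-noise. If your transgenics express in layer 5, imaging deep in those is quicker. To claim a difference in firing, you'd want laminar silicon probe recordings, since calcium signal per spike can vary between cell types.

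Meanwhile, compare response timing and reach selectivity, using animals as the replicates. The similar task-related fraction is worth reporting, provided it holds across detection thresholds.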